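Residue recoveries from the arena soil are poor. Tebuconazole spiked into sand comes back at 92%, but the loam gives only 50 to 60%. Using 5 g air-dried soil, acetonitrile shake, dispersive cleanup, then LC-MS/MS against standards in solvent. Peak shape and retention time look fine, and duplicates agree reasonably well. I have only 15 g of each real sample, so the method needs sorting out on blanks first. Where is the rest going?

Most likely it's still on the loam, because acetonitrile extracts poorly from dry clay and organic matter. Ion suppression comes a close second, since solvent standards don't correct for it. Cleanup loss is less likely unless your sorbent contains graphitised carbon.

One batch of blank loam will separate these. In duplicate, spike before extraction, just before cleanup, and into the final extract, all at the same nominal final concentration, and include an unspiked blank. A low final-extract spike against solvent standards means suppression. A drop from that to the pre-cleanup spike is sorbent loss, and any further drop to the soil spike is extraction loss.

For extraction, soak the 5 g in 10 mL water for 30 minutes, shake hard for 10 minutes with 10 mL acetonitrile, then partition with 4 g magnesium sulfate and 1 g sodium chloride. If it's still low, add sonication and a second extraction. For suppression, use matrix-matched standards or dilute five- to tenfold if sensitivity allows. Deuterated tebuconazole as internal standard is the best fix if your soils vary. For sorbent loss, drop the carbon or skip cleanup.

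Aim for 70 to 120% recovery with an RSD within 20% before touching the real samples. Include spikes aged for several days, because fresh ones extract more easily and flatter the method.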